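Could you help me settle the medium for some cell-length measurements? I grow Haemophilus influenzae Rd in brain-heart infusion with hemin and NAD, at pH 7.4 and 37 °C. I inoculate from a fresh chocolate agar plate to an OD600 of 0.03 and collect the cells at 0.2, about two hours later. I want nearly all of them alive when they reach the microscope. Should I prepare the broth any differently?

Keep your broth at pH 7.4. Starting as high as pH 9.0 helps when cultures must sit in stationary phase until about 18 hours, probably because the base offsets accumulated acid. You collect after two hours at low density, while the cells are still dividing and have released little acid, so there is nothing to offset.

Prewarm the medium, add fresh hemin and NAD, and inoculate as you do now. Harvest at an OD600 of 0.2 and image promptly. At this stage, optical density is a reasonable guide to live numbers.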